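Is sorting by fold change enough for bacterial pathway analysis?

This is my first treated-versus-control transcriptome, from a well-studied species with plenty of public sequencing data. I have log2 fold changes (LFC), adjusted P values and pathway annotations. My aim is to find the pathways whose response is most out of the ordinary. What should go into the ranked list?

Judge each change against how much that gene ordinarily moves, or habitually responsive pathways will crowd out tightly controlled ones. From hundreds of varied public samples of your species, calculate each gene's log-expression standard deviation and remove its dependence on the mean, preserving the overall average. This is its plasticity. Fit LOESS curves of log10|LFC| on log10(plasticity) for significantly increased and decreased genes separately. Submit sign(LFC) × (10^e + 10^m), with e the residual and m that curve's mean fitted value. Superiority over Wald ranking is untested, so report both.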